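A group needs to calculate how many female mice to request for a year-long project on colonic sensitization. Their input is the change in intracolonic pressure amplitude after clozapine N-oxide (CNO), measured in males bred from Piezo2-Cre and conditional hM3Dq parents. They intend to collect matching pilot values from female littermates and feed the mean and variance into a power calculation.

CNO acts wherever hM3Dq is expressed, so this cross yields colonic activation plus activation elsewhere. In females, the result is dyspnea or death, and neither lower nor intrathecal dosing reliably separates the two. A usable effect size therefore requires restricted expression. Inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colon wall of Piezo2-Cre mice lacking the hM3Dq allele. After two months, measure the change following 2 mg/kg intraperitoneal CNO, watching breathing and confirming labeling. Include males as positive controls, but calculate from female values, which limited evidence suggests may be near zero.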